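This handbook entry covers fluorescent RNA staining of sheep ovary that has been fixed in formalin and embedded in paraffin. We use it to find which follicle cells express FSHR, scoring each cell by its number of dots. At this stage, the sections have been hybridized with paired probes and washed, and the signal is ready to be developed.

1. Dilute each separately heated and cooled hybridization chain reaction hairpin 1:500, from 3 µM to 6 nM, because the customary 60 nM can generate false dots overnight.
2. Incubate for 12 to 16 hours in darkness at room temperature, because stopping sooner weakens real dots against autofluorescence.
3. On first use, run 6, 20 and 60 nM with and without probes, since the evidence for dilution is limited and does not cover sheep.
4. Keep the weakest mix that preserves detection in granulosa cells, since surplus hairpin probably adds background.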